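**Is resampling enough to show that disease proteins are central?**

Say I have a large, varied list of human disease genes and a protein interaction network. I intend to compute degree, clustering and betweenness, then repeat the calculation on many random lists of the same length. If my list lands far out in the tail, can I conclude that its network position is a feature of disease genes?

**Best answer:** Your control lists share only their length with your disease list. They will have a different blend of functions, and in human interaction networks that blend produces part of the gap. More resampling won't remove it. Matching on function reduces most gaps, leaves many significant and can flip a direction.

First drop self-interactions and proteins with more than 500 partners. Use GO biological process annotations without IEA or IPI evidence, choosing terms that cover at least 500 genes while each child covers fewer. Leave out unannotated genes.

Then start from a random non-disease list of the right length. Try exchanging one member for another non-disease gene, and keep the exchange if the sum of squared differences from your disease term counts falls. Continue to zero or 100,000 attempts. Make 1,000 such lists, look at their fit and overlap, and make 1,000 plain random lists too.

Get empirical p-values at the 25th, 50th and 75th percentiles of each measure. Show how each gap changes between controls, and write your disease conclusion from the matched results.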